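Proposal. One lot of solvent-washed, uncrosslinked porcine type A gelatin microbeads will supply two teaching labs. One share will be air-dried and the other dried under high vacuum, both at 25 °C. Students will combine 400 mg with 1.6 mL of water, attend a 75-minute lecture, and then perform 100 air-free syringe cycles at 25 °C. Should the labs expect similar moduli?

Review. Bead size strongly affects stiffness, but sharing one lot takes care of that.

The two drying routes caught my attention, since powders with different histories may absorb water at different speeds. Vacuum-dried gelatin beads do wet more slowly, and give softer gels on immediate mixing, probably because they are worked before they can adhere. That requires hydration to be still under way when the strokes begin. Here the beads sit in water throughout the lecture, longer than the hour that removes the stiffness difference.

Both labs should therefore get similar moduli, within ordinary handling scatter. Dry each share as proposed, and run the 100 cycles as written.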